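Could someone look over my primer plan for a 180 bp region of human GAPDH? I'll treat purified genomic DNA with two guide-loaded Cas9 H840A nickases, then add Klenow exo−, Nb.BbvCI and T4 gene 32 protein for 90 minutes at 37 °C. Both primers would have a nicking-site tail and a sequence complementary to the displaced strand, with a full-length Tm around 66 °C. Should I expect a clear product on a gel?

No. Primers that end where the displaced flap ends won't give exponential amplification, however good their full-length Tm. The likely reason is that Klenow halts at the far Cas9, leaving a strand that the other primer can catch only by reaching further inward.

Keep your tails and flap-binding segments, and continue each 3′ end into the duplex between the two sites. Work out the Tm of just this added overhang. Try about 15–25 bases, depending on GC content, and keep extending until each overhang by itself is predicted to melt above 50 °C.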